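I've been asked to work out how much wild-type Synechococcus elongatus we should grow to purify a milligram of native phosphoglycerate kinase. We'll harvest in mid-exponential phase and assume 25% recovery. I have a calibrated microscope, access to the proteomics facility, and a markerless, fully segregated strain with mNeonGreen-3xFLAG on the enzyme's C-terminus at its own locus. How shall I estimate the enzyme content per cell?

Imaging would be quickest, but then the cells I measure wouldn't be the cells we harvest. An engineered protein needn't accumulate to the same level as the original. Keeping the promoter preserves one influence on abundance, while translation and turnover remain free to change. A perfect microscope would faithfully report the altered level.

I couldn't deduce the direction from that alone. For this organism and tag, though, the expectation is a loss of about half, even for Calvin cycle enzymes. Perhaps the fusion gets degraded. Taken literally, the fluorescence would have me growing roughly twice the culture we need and tying up vessels for nothing.

I'll therefore count the fusion and divide by r, the ratio of tagged to wild-type abundance, taking r as 0.5. If imaging gives 10,000 copies, I'll enter 20,000. I'll convert that to mass with the untagged molecular weight, and find the volume containing the 4 mg that our recovery requires.

The factor rests on few proteins, and mine might lose nothing, which would leave us short. Before committing to a large batch, I'll send about four matched cultures of each strain for whole-cell mass spectrometry, compare shared native peptides against the bulk proteome, and recalculate the volume with that r.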